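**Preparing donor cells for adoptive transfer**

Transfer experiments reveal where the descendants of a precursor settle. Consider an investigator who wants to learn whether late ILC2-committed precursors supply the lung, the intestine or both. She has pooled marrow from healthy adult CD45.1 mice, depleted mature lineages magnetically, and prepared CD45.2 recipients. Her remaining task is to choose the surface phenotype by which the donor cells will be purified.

Most investigators would begin by selecting α4β7⁺ progenitors. That choice favors earlier stages, because marrow cells downregulate α4β7 as they gain IL17RB. The graft would contain few of the intended precursors.

Instead, omit α4β7 selection and purify live Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ cells. IL18Rα belongs in this definition because it survives commitment, disappearing only during maturation after ST2 has appeared.

The phenotype has limited supporting evidence and does not guarantee every cell's fate. Confirm ILC2 production in culture before transfer, and use clonal assays to test commitment.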